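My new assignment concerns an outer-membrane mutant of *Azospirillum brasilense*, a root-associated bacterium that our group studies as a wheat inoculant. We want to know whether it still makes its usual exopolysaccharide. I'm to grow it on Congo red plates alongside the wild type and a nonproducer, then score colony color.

Before scoring anything, I must compare each strain's growth with and without dye. In *Myxococcus xanthus*, 20–30 µg/mL Congo red inhibits ΔmrtX more than its parent, although other stains reveal no exopolysaccharide defect. Stunted growth could thus pass for lost polysaccharide. Whether that extends to *Azospirillum* is unsettled, so it's something to check here.

I'll add calcofluor white plates, making sure that they separate my two controls. That dye might inhibit too, so it gets the same growth comparison. I'll score only stains that leave growth unaffected.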